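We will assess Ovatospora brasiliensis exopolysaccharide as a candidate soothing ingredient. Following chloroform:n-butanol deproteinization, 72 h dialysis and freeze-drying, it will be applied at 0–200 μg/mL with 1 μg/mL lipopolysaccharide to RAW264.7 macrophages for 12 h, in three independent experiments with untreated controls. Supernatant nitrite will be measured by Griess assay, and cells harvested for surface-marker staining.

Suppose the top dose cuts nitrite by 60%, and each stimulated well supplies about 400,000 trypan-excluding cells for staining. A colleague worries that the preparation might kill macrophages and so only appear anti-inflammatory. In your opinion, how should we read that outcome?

The outcome should be read as a real reduction in nitric oxide output by living macrophages, which supports taking the preparation forward as a candidate soothing ingredient.

Nitrite accumulates roughly in proportion to the number of producing cells, so killing can mimic suppression. To explain a 60% fall that way, however, the top dose would have to leave only about 40% as many living cells as lipopolysaccharide alone, or roughly 160,000 against 400,000. Death late in the incubation would have to be even more extensive, because those cells would already have contributed nitrite. Here the harvest for staining gives about 400,000 trypan-excluding cells from every stimulated well, with or without polysaccharide. Trypan counts are imprecise, perhaps by 10–20%, but they would not hide a loss of more than half the cells. They also come from the same wells and time point as the nitrite.

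The colleague's explanation therefore does not fit the counts. At 200 μg/mL, the preparation lowers lipopolysaccharide-induced nitrite per viable cell by about 60% over 12 hours.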